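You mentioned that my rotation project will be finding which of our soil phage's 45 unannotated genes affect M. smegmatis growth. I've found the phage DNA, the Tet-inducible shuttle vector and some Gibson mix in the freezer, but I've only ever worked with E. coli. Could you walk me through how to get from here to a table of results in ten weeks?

Clone each gene in E. coli, move the plasmids into smeg, and compare growth with and without anhydrotetracycline (ATc).

1. In week 1, check whether the vector carries the repressor gene tetR and order primers with 20 to 25 base overlaps, ensuring each gene gets a ribosome binding site. Start mc²155 at 37°C in 7H9 with ADC, glycerol and 0.05% Tween 80 to limit clumping.
2. In weeks 2 to 4, amplify, assemble and sequence in batches, testing the old Gibson mix first. Make competent smeg by washing log-phase cells three or four times in ice-cold 10% glycerol.
3. In weeks 5 and 6, electroporate about 100 ng of each plasmid (2 mm cuvette, 2.5 kV, 25 µF, 1,000 ohms). Recover for three hours before selection. Colonies take three to five days. ATc may not fully lift repression, so if TetR is supplied separately, transform cells both with and without it. Roughly 100-fold fewer colonies than empty vector, only without TetR, marks a hit even if ATc does nothing. If the vector carries tetR, retest priority negatives in a version lacking it, time permitting.
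4. In weeks 7 and 8, spot tenfold dilutions of three TetR-containing transformants per gene on selective 7H10 with and without 100 ng/mL ATc. Include empty vector and ideally a known toxic gene. Keep plates dark, since ATc is light sensitive.
5. In weeks 9 and 10, repeat the hits and tabulate transformation efficiency, plating efficiency and colony size.

Move on without any stubborn clones after week 5. If a verified plasmid repeatedly gives no transformants even with TetR, flag it as possible leaky toxicity. Record negatives as "no effect detected", since you haven't confirmed expression.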